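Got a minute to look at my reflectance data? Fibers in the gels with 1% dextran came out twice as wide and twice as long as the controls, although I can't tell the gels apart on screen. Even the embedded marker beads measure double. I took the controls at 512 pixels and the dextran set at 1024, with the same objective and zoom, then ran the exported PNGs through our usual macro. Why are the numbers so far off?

Your macro is almost certainly applying the same pixel size to both sets. At the same objective and zoom, 1024 pixels cover the same field as 512, so everything spans twice as many pixels, and PNGs generally lose the microscope calibration. The doubled beads give it away.

Halving the dextran widths and lengths gives a quick correction, and suggests little difference from the controls.

For final numbers, open the originals in Fiji with Bio-Formats, downsample the dextran set to 512 with averaging, and rerun, checking for a hard-coded scale in the macro. Matching the pixel size matters because smoothing and minimum fiber cutoffs often work in pixels. Once the beads agree between sets, you can compare the fibers without reimaging.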